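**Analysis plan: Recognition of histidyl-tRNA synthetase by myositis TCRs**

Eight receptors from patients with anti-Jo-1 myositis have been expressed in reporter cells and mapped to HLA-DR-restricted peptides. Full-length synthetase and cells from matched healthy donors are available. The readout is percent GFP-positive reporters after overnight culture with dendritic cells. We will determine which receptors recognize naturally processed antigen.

Fold change will not determine exclusion, because dendritic cells express this enzyme and may activate genuine responders without loading. Loaded and unloaded dendritic cells and monocytes will each receive HLA-DR blockade or isotype (10 µg/mL).

We will calculate two contrasts per receptor and presenter:

- A is loaded minus unloaded.
- B is unloaded with isotype minus unloaded with blockade.

Replicate variation and an irrelevant TCR will define cutoffs. Receptors with high B will be retained and assessed by A on monocytes. Attribution to endogenous synthetase will require knockdown and additional donors sharing only the restricting allele.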